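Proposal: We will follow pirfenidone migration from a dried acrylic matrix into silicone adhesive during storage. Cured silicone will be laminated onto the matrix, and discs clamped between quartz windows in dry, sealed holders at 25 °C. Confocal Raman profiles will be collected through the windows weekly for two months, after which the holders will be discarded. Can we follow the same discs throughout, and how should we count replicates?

Review: Repeated measurements on a laminate assume that its layers stay together, and a weakly held layer can shift when pulled or washed, so that later readings describe a different object. In wearable patches, laminated silicone can remain on the skin at removal, which is the reason for curing it directly on well-dried acrylic.

That separation requires a force to open the joint. These discs stay clamped and dry from the first reading to the last, and nothing peels them. Lamination is suitable, and the same discs can serve throughout. Prepare discs from at least three independently cast sheets, count the sheets as replicates, and analyse the weekly profiles as repeated measures.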